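A photocatalyst screen is meant to find the best catalyst for tagging proteins under light. Running every entry in half DMSO accommodates poorly soluble iridium complexes, but illuminated deazaflavin attacks that solvent and hastens its own destruction. It does much better in aqueous buffer. The common condition has helped to choose the winner.

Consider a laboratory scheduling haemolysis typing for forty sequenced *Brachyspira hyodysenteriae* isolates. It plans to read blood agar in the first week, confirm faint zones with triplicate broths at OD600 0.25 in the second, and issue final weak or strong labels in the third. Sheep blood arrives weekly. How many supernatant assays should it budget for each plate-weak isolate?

As in the catalyst screen, varied candidates get one shared test, and those ill suited to it will be undersold. The shared choice here is harvest density, and an isolate that needs a denser culture would receive a false weak label. The likeness is in the design only, since the bacterial mechanism is unknown.

An isolate that is weak on agar and at 0.25 can be fully haemolytic at about 0.55. The budget should therefore cover six assays per candidate, three at each density, plus strong and weak controls at both. Schedule candidates outside the main weak lineage first, and leave time for a later sample if activity is still increasing. Hold back each weak label until the denser harvest also falls clearly below the reference.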